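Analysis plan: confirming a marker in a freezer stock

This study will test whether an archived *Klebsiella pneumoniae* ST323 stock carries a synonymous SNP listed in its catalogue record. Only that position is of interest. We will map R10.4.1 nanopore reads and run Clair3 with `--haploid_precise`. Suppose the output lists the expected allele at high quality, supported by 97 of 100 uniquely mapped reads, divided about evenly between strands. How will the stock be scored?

The call will be accepted. In ST323 nanopore data, `--haploid_precise` silently excludes some real SNPs that Clair3 labels heterozygous, so an absent site needs a second caller before it is scored as reference. This marker is present in the output with strong support on both strands, and that loss has no bearing on it. No cluster is being defined, so there is no borderline grouping to compare with polished assemblies. We will save the VCF record and strand counts, and score the stock as carrying the marker.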